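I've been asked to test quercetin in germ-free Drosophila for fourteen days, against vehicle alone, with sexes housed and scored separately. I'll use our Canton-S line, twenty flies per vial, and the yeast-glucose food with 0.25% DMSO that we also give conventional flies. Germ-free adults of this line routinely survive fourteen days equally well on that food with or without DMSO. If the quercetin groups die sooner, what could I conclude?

Sex differences in sensitivity would be most people's first objection, but separate scoring handles them. I also notice one recipe serving both normal and microbe-free animals, when losing microbes can mean losing tolerance. At 2.5%, DMSO alone can kill germ-free flies and inflate a compound's apparent toxicity.

That trap depends on tolerance being borrowed from a different kind of fly. Ours is established in this very germ-free line, on this diet, for this duration, so I have nothing to adjust. Earlier deaths would mean that quercetin, as fed here, shortens germ-free survival. I'll go ahead with the planned comparison against vehicle.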